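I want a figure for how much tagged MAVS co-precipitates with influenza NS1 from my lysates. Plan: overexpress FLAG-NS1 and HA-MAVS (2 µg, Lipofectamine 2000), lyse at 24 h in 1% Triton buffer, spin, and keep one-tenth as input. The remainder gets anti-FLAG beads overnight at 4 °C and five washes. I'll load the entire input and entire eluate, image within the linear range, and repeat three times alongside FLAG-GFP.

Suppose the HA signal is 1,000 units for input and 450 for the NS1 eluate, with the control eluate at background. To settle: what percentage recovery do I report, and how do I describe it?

The two lanes represent different amounts of lysate. The input is one-tenth, so its 1,000 units imply 10,000 in the whole cleared lysate and 9,000 in the nine-tenths offered to the beads. Recovery is therefore 450 divided by 9,000, or 5%. The raw ratio of 45% ignores the sampling, while 4.5% counts material that never met the beads.

This calculation assumes that HA-MAVS gives the same signal per molecule in both lanes. The tag and antibody are identical, so those factors cancel on a shared blot, but the input contains far more total protein and the eluate may contain antibody chains. Full-length MAVS runs near 75 kDa, clear of the heavy chain, and the blank FLAG-GFP eluate argues against antibody signal or general sticking. Crowding could modestly reduce input transfer, but with bands only about twofold apart and in the linear range, a severalfold error is unlikely. Losses during washing do not cancel, although they are properly part of a recovery figure.

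Overexpression could also drive an association that is weaker or absent at native concentrations, and FLAG-GFP does not exclude that. This would matter for a claim about endogenous MAVS during infection. It cannot invalidate the requested figure, because input and eluate come from the same overexpressing lysate, which is the material being described.

The value to report is 5%, calculated separately for each repeat and then given as a mean with its spread. Suitable wording is: "Approximately 5% of the HA-MAVS in the cleared Triton lysate applied to the beads was recovered with FLAG-NS1 from co-transfected cells, with none detectable above background with FLAG-GFP." This describes co-precipitation under these conditions, without implying direct binding or the fraction bound in living cells.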